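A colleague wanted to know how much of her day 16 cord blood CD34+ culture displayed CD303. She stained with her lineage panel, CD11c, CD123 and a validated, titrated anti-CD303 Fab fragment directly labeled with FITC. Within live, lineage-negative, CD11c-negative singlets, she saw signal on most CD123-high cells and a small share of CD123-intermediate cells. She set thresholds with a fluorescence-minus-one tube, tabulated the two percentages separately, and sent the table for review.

Gating against a fluorescence-minus-one tube is standard, and its weakness is that it cannot reveal nonspecific binding by the omitted reagent. That matters in these cultures when intact antibodies or cyanine tandems stick to CD123-intermediate cells, probably through CD64, which can require human IgG plus a commercial blocker.

Her reagent is a FITC-labeled Fab, with neither an Fc region nor a cyanine dye, so those routes are absent. Her gating is appropriate. After the normal compensation check, she should report both CD303-positive percentages as tabulated.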